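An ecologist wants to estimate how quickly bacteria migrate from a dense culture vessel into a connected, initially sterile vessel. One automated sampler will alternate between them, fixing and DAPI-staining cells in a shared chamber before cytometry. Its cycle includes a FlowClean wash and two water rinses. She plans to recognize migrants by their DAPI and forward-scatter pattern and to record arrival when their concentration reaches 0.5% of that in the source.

**1. Which wash will keep the migrants recognizable?**

She should mix 2 mL FlowClean with 198 mL ultrapure water, pass this 1% solution over every sample-contacting surface after each reading, and follow with two ultrapure rinses. Undiluted or 10% cleaner can change the pattern she relies on, probably through residue acting during incubation. Undiluted cleaner also offers little advantage over water for dislodging cells.

**2. Does crossing her threshold demonstrate arrival?**

No. Even this wash typically leaves carryover of about 1–4%, so a sterile vessel could exceed 0.5% at the first reading. Assuming a background as low as 0.1% would make migration look much too fast.

**3. What does she need before estimating a migration rate?**

She needs her own background figure, since the expected range rests on limited evidence. She should alternate source culture and ultrapure water through the full workflow for about ten pairs, calculating percent carryover as 100 × blank concentration / preceding sample concentration. She then sets the arrival threshold clearly above those values and confirms the patterns against manual staining.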